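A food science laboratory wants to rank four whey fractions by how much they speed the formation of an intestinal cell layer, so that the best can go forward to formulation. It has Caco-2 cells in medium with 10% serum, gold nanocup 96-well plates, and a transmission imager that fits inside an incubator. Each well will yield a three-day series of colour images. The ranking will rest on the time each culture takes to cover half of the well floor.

A ranking made from 10,000 cells on bare gold could mistake faint detection for slow growth. The sensor registers only material very near the metal, so loosely attached cells contribute little, even in serum, and light seeding leaves a patchy signal. Half-coverage times inherit both faults.

The remedy is a thin film of polyethyleneimine (PEI) together with 20,000 cells per well. This positively charged polymer draws cells down and helps them spread, and it tends to give Caco-2 a stronger signal than bare gold, poly-L-lysine or collagen IV.

1. Incubate sample wells and blanks with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C.
2. Wash twice with sterile water, because unbound PEI is toxic.
3. Equilibrate with warm medium containing the appropriate fraction, then record a cell-free baseline. Both film and medium alter the refractive index.
4. Exchange for 100 µL of the same medium holding 20,000 cells, scaled to the actual well area.
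5. Image every 15 minutes for 72 hours, using the colour channel that responds most to sucrose standards.
6. Subtract the mean cell-free background from every pixel in each frame, and follow covered area and amplitude.
7. Check that coated blanks remain flat, and confirm by crystal violet that the plateau, expected near 72 hours, means full coverage.
8. Interpolate each well's time to 50% coverage and rank the fractions against untreated wells.

PEI might bind charged whey components or hide their effects on attachment, so repeat each treatment in a few uncoated or collagen-coated wells. The ranking describes coverage and does not establish tight junction formation.

These settings rest on one cell line and platform, and laboratories report mixed results. Before screening, compare coatings with bare gold and titrate cell number and PEI, keeping the lowest concentration that saturates the signal with healthy cells and consistent replicates.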